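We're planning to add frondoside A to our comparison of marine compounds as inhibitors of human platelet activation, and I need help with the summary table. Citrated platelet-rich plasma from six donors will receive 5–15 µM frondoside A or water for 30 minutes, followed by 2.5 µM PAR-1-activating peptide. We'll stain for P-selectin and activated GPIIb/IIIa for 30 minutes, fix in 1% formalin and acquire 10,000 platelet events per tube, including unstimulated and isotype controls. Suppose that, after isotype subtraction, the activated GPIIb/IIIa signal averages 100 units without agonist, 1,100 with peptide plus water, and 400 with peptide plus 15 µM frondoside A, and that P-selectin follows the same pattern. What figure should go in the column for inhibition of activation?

Your readout is antibody bound per platelet, reporting the active conformation of GPIIb/IIIa and the exposure of granule P-selectin. Both would fall with real inhibition, but they could also fall if platelets became too damaged to respond. That deserves thought because frondoside A is a saponin that can disrupt cholesterol-containing membranes, and acquiring a fixed 10,000 events would conceal cell loss.

For damage alone to explain your result, about 70% of the gated platelets would have to be unresponsive while still looking like platelets. In washed cells, micromolar saponin would worry me. In plasma, however, there is roughly 0.5 mM albumin and millimolar lipoprotein cholesterol, both in large excess over 15 µM compound, so the free concentration should be much lower. Completely lysed platelets would mostly leave the gate without lowering the signal of the survivors. Permeabilised ones would tend to admit antibody to their internal P-selectin, or expose it through calcium entry. If there were damage and no inhibition, I would therefore expect altered scatter, more debris and persistent P-selectin staining as the integrin signal fell. The parallel decline in both markers fits reduced activation better, and your existing scatter plots and event rates offer a check.

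The compound could also hide signal by interfering with detection, but it has no visible chromophore to absorb the fluorescence, and equal blockade of two unrelated epitopes is improbable.

The remaining step is to subtract the resting signal, which isotype subtraction does not remove. The peptide adds 1,000 units with water and 300 with frondoside A, so inhibition is 100 × (1 − 300/1,000). Enter 70%, labelled as inhibition of PAR-1 peptide-induced GPIIb/IIIa activation at 15 µM frondoside A in platelet-rich plasma, and calculate the P-selectin figure the same way from its own values.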